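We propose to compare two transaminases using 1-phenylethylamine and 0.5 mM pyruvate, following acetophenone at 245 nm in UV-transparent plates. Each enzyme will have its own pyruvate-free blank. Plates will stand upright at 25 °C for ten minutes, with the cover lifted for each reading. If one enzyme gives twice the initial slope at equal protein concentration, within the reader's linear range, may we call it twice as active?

Protein absorbs at 245 nm, but the individual blanks take care of that.

Repeatedly uncovering a transaminase plate does recall the assay with 2-(4-nitrophenyl)ethan-1-amine. There the colored product precipitates and clouds the well, so it is collected on clear adhesive film by inverted shaking and read through that same film. Changing the seal discards signal.

That difficulty requires a solid. Your pyruvate limits acetophenone to 0.5 mM, far below its solubility in water, so the wells stay clear and absorbance tracks concentration. Run the plate upright as proposed. A doubled blank-corrected slope would mean twice the specific activity under these conditions.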